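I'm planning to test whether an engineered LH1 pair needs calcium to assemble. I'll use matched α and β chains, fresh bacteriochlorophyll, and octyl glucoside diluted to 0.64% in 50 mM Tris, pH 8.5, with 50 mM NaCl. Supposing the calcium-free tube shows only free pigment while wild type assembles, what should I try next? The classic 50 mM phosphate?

Notice what all those tubes would share: far more background ions than polypeptide. At that excess, even feeble interactions can hinder association. Plant microscopists meet this when salty washes leave certain cell-wall antibodies faint, probably by weakening binding, while other antibodies stay bright.

Wild type resembles those tolerant antibodies, so its success could persuade you that your pair needs calcium when it merely dislikes the buffer. For unknown reasons, and on slender evidence, about 0.06 M ionic strength can be enough to abolish a marginal pair's calcium-free assembly.

Phosphate takes you from 0.065 M up to 0.12 M and precipitates calcium. Go down to roughly 0.02 M instead, using 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, with no NaCl. Then repeat with and without 5 mM CaCl₂.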